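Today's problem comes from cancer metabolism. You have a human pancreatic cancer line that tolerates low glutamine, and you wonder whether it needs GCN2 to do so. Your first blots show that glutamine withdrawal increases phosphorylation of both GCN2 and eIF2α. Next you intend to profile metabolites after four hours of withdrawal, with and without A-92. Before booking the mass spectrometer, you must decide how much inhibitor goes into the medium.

The decision that matters most is which band you trust. Many of you would choose GCN2 Thr899, since the kinase puts that phosphate on itself. However, A-92 can shut down phosphorylation of eIF2α while that band barely fades. If you insist on erasing it, you will either declare the drug useless or reach doses that raise phospho-eIF2α by themselves. A few times the useful dose may be enough to do that.

So let eIF2α guide you. First, prepare vehicle and a doubling series, say 1.25 to 20 µM, in both complete and glutamine-free medium. The complete-medium dishes are how you catch the drug causing stress.

Second, harvest at four hours, just as you will for the metabolites. Probe for phospho-Ser51, total eIF2α and a loading control. Include Thr899 only if you want confirmation that withdrawal activated GCN2.

Third, divide phosphorylated by total eIF2α in every lane. Call the fed vehicle ratio B, the starved vehicle ratio S, and the starved ratio with drug D. The fraction of the response remaining is (D − B) / (S − B).

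Fourth, take the lowest dose for which that fraction is close to zero and the matching fed lane is no higher than B. Keep it even if Thr899 is still dark. If phospho-eIF2α turns upward further along the series, you have probably overshot.

Finally, starve cells that lack GCN2. They should resemble your inhibited cells in both phospho-eIF2α and phenotype. If withdrawal also engages PERK, PKR or HRI, you won't reach baseline, so aim for the level in those starved, deficient cells. Don't add drug to remove effects that persist without GCN2.

Please do run that check. The evidence comes from one cell line under UV, reports from other groups are mixed, and other inhibitors may behave differently.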